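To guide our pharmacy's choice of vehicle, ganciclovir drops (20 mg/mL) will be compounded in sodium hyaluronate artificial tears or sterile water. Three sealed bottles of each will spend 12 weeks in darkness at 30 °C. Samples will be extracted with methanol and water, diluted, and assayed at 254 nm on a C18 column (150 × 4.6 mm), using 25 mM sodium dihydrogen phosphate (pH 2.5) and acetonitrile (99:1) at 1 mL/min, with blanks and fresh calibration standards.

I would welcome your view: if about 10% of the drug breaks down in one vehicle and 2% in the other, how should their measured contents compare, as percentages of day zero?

We need lost drug to show up as lost peak area, so let's start with what ganciclovir becomes. The obvious hydrolysis product is guanine, which absorbs strongly at 254 nm. If the two eluted together, we could lose 10% of the drug and still read nearly 100%.

Would they overlap here? Protonated guanine has a pKa of about 3.3, against about 2.2 for ganciclovir. At pH 2.5, guanine is therefore mostly charged and should elute earlier, while ganciclovir is mostly neutral and is retained by the nearly aqueous mobile phase. To erase the difference between vehicles, most of the product would have to sit beneath the parent peak, which is unlikely under these conditions. A guanine-spiked injection would readily document the separation.

Now we ask whether the concentration could shift for physical reasons. Water escaping through the bottles would concentrate the drug, but we would need about 8% more evaporation from one vehicle to close the gap. Matching sealed bottles at 30 °C should lose roughly a percent or so in 12 weeks, and about equally.

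Could hyaluronate hold drug back during extraction? At usual artificial tear strengths, we have far more drug than polymer, and ganciclovir has no positive charge in these alkaline drops to attract it. Any constant recovery difference also cancels when we divide each vehicle by its own day-zero result.

So we should measure about 90% of day zero in the vehicle with 10% breakdown and about 98% in the other. That eight-point gap is well beyond typical HPLC variation of roughly 1 to 2%, and on chemical stability we would favour the vehicle retaining 98%.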